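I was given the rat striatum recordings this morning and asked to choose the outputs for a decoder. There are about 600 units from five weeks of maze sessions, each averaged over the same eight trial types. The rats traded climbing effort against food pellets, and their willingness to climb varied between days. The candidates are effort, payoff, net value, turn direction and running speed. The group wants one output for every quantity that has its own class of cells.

I need a complete list, so I cannot let the best cluster match set its length. Adjusted mutual information (AMI) between response clusters and nearest-variable labels tends to peak at too few variables. Net value tracks payoff, and motivation drifts, so their clusters could merge. I will fix the count by regression, adding variables while each explains at least another 5% of responses. After confirming that clusters exist, I will take the highest-AMI subset of that size. Simulating known variables with our correlations, noise and drift will show how many the peak misses.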